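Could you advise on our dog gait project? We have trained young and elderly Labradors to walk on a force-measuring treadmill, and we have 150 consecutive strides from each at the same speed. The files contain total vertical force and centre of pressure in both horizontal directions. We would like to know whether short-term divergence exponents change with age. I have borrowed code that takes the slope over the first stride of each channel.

Plot every log divergence curve to its plateau first. In humans, the rise takes roughly 0.5–0.75 stride for vertical force, 1.5–2 for lateral pressure and longer for fore-aft pressure, so one stride overshoots one rise and truncates the others. Dogs may differ, and footfall period will not tell you how.

Measure each curve's height from its starting value to its maximum, then fit between the first crossings of 10% and 90% of that height. Overlay the lines to check them, and abandon this rule wherever a slow creep supplies most of the height.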